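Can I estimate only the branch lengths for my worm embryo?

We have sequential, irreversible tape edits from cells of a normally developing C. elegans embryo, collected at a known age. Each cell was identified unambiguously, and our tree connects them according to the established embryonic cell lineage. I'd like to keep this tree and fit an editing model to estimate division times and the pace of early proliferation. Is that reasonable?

Yes, go ahead. Locking a topology is risky when it comes from clustering the recordings, for example by UPGMA, because misassigned cells may drive ancestral divisions too early and make proliferation look much faster. Yours comes from the worm's essentially invariant lineage, which is known independently of the edits, so a tree search has nothing to repair. Turn off topology moves, fix the origin at the embryo's age, and fit node times with per-tape editing rates and unequal insertion probabilities. Report intervals and compare them with established cell cycle timings.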